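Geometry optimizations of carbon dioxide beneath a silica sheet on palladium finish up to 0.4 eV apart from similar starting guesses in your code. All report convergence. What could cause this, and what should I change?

Most likely, the runs are finding different local minima of the silica sheet. A weakly bound film can slide, lift and twist its tetrahedra, and those changes can add up to 0.4 eV across a cell. Overlay the highest and lowest energy structures, aligned on the fixed palladium, and work through these possibilities:

1. If the silica differs in registry, height or ring shape, scan its lateral position without CO2, using roughly a 4 by 4 grid over one palladium surface cell. Insert the molecule under the best few structures and relax with the film free, since it needs room to lift.

2. If the films differ only slightly, the optimizer may be stopping early on a flat surface. Make sure convergence is based on forces, tighten it to 0.01 eV/Å with an electronic tolerance of about 0.000001 eV, and restart with fresh optimizer history. Energies that keep falling toward each other confirm this cause.

3. If the CO2 differs, you may have distinct adsorption states. Physisorbed CO2 is nearly linear, whereas the chemisorbed form is strongly bent and sits about 2 Å from the metal. Start both forms deliberately at several sites and report them separately.

4. If the geometries are essentially identical, compare the cell, k-points, cutoff, smearing, dispersion, dipole correction and final magnetic moments. Palladium is close to ferromagnetism and can acquire a spurious moment. Repeat both as single points with identical settings and fresh wavefunctions.

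When the overlay is ambiguous, delete the CO2 from both structures and run single points without relaxing. If most of the 0.4 eV remains, it belongs to the film and metal. If it disappears, it comes from the molecule and its binding.

Should the scatter persist, anneal for a few picoseconds at 300 to 500 K and relax 10 to 20 snapshots, or use minima hopping. Trust the lowest structure once independent starts reach it within about 0.05 eV. Finally, remove its CO2 and relax again, because finding a better empty interface would shift all your adsorption energies.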